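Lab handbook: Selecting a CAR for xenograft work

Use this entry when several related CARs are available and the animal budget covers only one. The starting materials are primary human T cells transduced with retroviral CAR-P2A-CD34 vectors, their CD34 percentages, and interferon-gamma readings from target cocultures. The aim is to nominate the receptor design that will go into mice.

Ranking by cytokine per CD34-positive cell is customary, but it can eliminate a good design. In this system, one otherwise functional CD8-hinge CAR is poorly expressed from its marked vector despite good CD34 staining.

1. Blot every exact construct for CD3ζ, because CD34 shows only transduction.
2. Use equal protein and similar CD34-positive fractions, so that bands are comparable. Include untransduced cells to distinguish native CD3ζ from the larger CAR.
3. If a CAR band is missing or much weaker, compare the candidates without the cassette, keeping the format uniform.
4. Nominate a design once you have seen every candidate's protein.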